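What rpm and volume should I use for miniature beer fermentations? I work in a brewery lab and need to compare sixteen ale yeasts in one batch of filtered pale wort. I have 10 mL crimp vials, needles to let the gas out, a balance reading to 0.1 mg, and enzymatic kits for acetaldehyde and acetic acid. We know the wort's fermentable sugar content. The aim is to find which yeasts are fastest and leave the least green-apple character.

Start with zero rpm and 5 mL. In wine yeast screening, that beats shaken vials for repeatability, probably because swirling draws oxygen into the liquid. Shake 5 mL and you usually get less acetic acid. Shake 3 mL and both acetic acid and acetaldehyde greatly overshoot wine levels, which could wreck your green-apple ranking. Meanwhile, averaged CO2 curves can look just like those from a larger shaken fermenter.

The wine recipe is 2 × 10⁶ viable cells/mL, a tight seal, a 26G needle and 24 °C, though you may need your own pitch rate and temperature. Weigh two or three times daily, divide the loss by liquid volume, and assay once fermentation has finished.

Results from different labs conflict, and wort isn't must, so verify this first. Give four yeasts six vials each under every candidate condition. Work out 100 × SD / mean per yeast and trait, average over yeasts, then total the kinetic and metabolite figures separately. Choose the lowest totals, aiming for under about 3% variation in total CO2 loss.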